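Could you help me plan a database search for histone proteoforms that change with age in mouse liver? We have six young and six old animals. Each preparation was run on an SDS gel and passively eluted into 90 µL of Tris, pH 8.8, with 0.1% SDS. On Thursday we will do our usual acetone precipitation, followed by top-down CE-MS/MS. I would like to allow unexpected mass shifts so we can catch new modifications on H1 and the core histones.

Thursday's cleanup matters more than any search setting. From an alkaline eluate, acetone can generate +98 Da satellites, probably through its condensation products, and an open search would report them as modifications. H1 may go missing altogether. A colder or briefer precipitation won't dependably help.

1. Switch to trichloroacetic acid, which preserves H1. Add 30 µL of 100% (w/v) stock to each eluate for about 25% final. After 30 minutes on ice, pellet at 10,000 × g for 10 minutes at 4 °C.
2. Reserve ice-cold acetone for two 500 µL rinses of the acidic pellet. Air-dry, take up in water, vacuum-dry, and only then add 50 mM ammonium acetate, pH 9.
3. Rehearse on a mixture of all five histones, as this approach has had little formal testing. Search processed and untouched portions, and treat shifts unique to the processed portion as suspected artifacts.
4. Run your open search on the livers, confirm candidates with fragment ions, and compare proteoform fractions within each family, using animals as replicates. Comparisons across families need recovery correction.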